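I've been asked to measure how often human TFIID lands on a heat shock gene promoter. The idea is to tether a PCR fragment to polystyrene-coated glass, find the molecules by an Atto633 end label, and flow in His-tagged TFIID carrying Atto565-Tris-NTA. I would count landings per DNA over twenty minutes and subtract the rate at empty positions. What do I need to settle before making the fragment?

My empty positions only tell me about sticking to the surface. TFIID with this label appears to stick to Atto633 too, and since that dye sits right on my DNA, I'd mistake those visits for promoter binding. But I only need the dye long enough to get coordinates. I'll put a unique restriction site in the labeled primer and tether the fragment by its other end. At the microscope I'll save the map, cut the dye off in the chamber and rinse it away. TFIID goes in last, and I'll count its landings on the stored map.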